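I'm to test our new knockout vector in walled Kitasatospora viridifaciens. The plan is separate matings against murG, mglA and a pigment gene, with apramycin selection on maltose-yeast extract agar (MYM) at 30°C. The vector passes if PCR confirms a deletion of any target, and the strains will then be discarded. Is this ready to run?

I'm asking newly made wall mutants to appear on routine agar. A medium that supports an established mutant can still fail to recover it, making a dispensable gene look essential. That happens with murG here: despite the backup enzyme MglA, deletions are recovered on high-sucrose LPMA and not on MYM, for unknown reasons.

So my murG mating may well give no deletions. To mislead me, though, that absence would have to count for something, and one success at any locus passes the vector. Since mglA is readily deleted on MYM, a working vector has a fair chance to prove itself. I'll run all three matings on MYM as written, confirm candidates by PCR, and report on the vector alone.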